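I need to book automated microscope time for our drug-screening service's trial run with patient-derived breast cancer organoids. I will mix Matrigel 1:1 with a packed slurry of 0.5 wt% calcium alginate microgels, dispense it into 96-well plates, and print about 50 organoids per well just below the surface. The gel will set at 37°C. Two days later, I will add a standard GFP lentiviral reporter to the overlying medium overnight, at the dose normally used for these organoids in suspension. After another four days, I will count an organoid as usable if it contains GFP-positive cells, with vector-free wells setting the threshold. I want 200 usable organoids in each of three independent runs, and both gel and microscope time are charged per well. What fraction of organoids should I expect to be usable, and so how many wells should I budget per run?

Lentivirus usually does poorly on embedded organoids, which is why they are normally transduced in suspension. But that problem belongs to domes of nearly neat Matrigel, where a particle about 100 nm across must cross a dense network to reach organoids that mostly lie deep inside. Mine will all sit just below the surface of a different material, so budgeting for a few percent could waste a lot of wells.

Half the mixture is microgel slurry. The virus probably won't pass through the alginate beads, but the liquid between them dilutes the Matrigel, and the bead boundaries may offer looser paths. The printing nozzle also leaves a track above each organoid that may not seal perfectly. I can't be sure of either route, but both favour access. In free medium, a particle this size diffuses roughly half a millimetre overnight, so even substantially slowed virus could cover a shallow layer.

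Could alginate soak up the vector? Both carry a net negative charge, so strong binding seems unlikely, though Matrigel may retain some. The suspension dose will also be less effective without close mixing, and the virus decays at 37°C. Those losses should mainly reduce the number of green cells per organoid. My criterion only requires some positive cells, and each organoid offers many targets. An average of just two successful events per organoid would make about 86% positive if they occurred independently, and somewhat fewer with uneven depth.

Four days should be enough for GFP expression, and lentivirus doesn't need rapidly dividing cells. The vector-free wells deal with autofluorescence. Patchy labelling would matter if I needed uniformly green organoids, but I don't.

I therefore expect most organoids to be usable, with about 80% as my working figure. I'm moderately confident of a majority and less sure of the exact number, since patient lines differ in susceptibility. At 80%, each well gives 40 usable organoids and five wells just reach 200. I'll book eight transduced wells per run, which still meets the target at 50%, plus two vector-free wells. That makes ten wells per run and thirty overall, and I'll use the first run's count to adjust the remaining two bookings.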